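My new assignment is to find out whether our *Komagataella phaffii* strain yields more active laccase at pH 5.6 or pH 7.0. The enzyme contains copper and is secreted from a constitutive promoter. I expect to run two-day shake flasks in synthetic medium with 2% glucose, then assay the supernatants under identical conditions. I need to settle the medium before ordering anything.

I can't assume the pH I set will last. *S. cerevisiae* brings ordinary ammonium sulfate medium down to about 3.5 in two days, and anything similar here would erase my comparison. Nor can I assume more buffer is harmless, given the long lag that 35 mM citrate-phosphate causes in that yeast at pH 7. Unbuffered urea alone also holds it back.

My best candidate has 2.5 g/L ammonium sulfate and 2.5 g/L urea. I'd include 11.6 mM Na₂HPO₄ and 4.2 mM citric acid for the lower target, and 16.5 mM and 1.8 mM for the upper one, then adjust and filter to spare the urea from heat.

In BY4741 and laboratory *K. lactis*, this gives normal growth with drift within about half a unit. Mine is a different yeast, though, and citrate binds metals, which could matter for a copper enzyme. I'll therefore begin with a small run alongside ordinary medium, comparing lag, growth rate and laccase activity, and reading supernatant pH at 0, 24 and 48 hours.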